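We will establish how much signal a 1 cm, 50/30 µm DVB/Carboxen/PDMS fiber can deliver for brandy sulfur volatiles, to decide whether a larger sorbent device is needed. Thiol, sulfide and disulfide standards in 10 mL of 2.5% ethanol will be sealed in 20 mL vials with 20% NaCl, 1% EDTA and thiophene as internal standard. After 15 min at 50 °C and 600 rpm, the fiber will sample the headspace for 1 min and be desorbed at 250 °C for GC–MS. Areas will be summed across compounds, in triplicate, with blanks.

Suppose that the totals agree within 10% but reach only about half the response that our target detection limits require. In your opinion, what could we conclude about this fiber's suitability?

The detail that stands out is the 1 min extraction. The preceding 15 min equilibrates the liquid with the headspace, but uptake by the fiber starts only when it is exposed. A DVB/Carboxen/PDMS coating usually needs tens of minutes to approach its plateau, particularly for the heavier sulfides and disulfides.

That matters because the shortfall is only twofold. After one minute, many compounds will still be accumulating rapidly, and longer exposure could plausibly increase their signals severalfold. The lightest thiols may level off earlier or eventually be displaced, so the gain will vary. Agreement within 10% shows that the timing is repeatable, but says nothing about capacity.

You could therefore conclude only that the 1 min method falls short, and the fiber itself may well be adequate. Run a series at 1, 5, 15, 30 and 45 min, comparing each compound's absolute response with its own detection target, since a sum can hide weak analytes. Consider a larger sorbent device only if the best exposure still misses those targets.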